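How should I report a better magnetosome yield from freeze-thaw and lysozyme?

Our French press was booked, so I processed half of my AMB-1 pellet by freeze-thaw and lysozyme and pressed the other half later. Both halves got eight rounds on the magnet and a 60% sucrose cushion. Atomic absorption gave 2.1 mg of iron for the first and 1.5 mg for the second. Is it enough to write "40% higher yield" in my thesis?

You first need to know how many cells each treatment opened. An unopened cell can travel through that whole cleanup with its crystals and its other iron, which may be more than half the total. An opened cell contributes little beyond its crystals. The gentler treatment can therefore give more iron while releasing fewer magnetosomes.

Count cells before and after each treatment using a membrane-permeant DNA stain, repeating the extraction if you kept no samples. Call the fraction remaining u. Your reading is high by an estimated factor of 1 + ku/[f(1 − u)], where f is the proportion of cell iron in magnetite (try 0.25–0.45) and k is how well cells are recovered compared with free magnetosomes (try 0–1). If u were 0.15, the excess could reach about 70%, easily covering your gap.

Direct evidence for the size of this effect is thin, so test your own material. Thoroughly disrupt and rewash one aliquot, and only rewash another. If the first loses extra iron as its cells disappear, that supports carryover. Report yields once electron microscopy shows cell-free products.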